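An intestinal biologist would reasonably expect a Paneth cell driver to affect only Paneth cells. Use one to delete Atoh1, a gene needed by secretory cells, and young mice oblige. In older mice, however, mucus and hormone cells also vanish from the small intestine, perhaps as altered stem cell clones accumulate. A tool's name records where it was tested, and promises little about other circumstances.

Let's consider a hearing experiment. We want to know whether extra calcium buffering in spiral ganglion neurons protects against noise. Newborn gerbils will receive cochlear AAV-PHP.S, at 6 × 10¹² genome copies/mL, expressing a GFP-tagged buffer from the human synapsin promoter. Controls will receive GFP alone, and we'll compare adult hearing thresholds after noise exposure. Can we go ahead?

Ask how we know which cells we are changing. We have only the targeting element's word for it, and when such an element acts more widely, the combined outcome is pinned on one population. In the old mouse, a broad secretory defect could be blamed on Paneth cells. Here, buffering in inner hair cells could alter transmitter release, and we would announce an effect within neurons. The resemblance is in the inference, since no stem cells need be involved in the ear.

And we do know something about this ear. After neonatal injection in gerbils, the synapsin promoter leaves AAV-PHP.S free to label most inner hair cells. Before any noise exposure, map the actual construct in pilot animals. Slice at 220 µm, perpendicular to the modiolus, so that hair cell rows appear with their neurons. Co-stain for calretinin and parvalbumin, and count GFP in each population. If both express it, describe the treatment as reaching both.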